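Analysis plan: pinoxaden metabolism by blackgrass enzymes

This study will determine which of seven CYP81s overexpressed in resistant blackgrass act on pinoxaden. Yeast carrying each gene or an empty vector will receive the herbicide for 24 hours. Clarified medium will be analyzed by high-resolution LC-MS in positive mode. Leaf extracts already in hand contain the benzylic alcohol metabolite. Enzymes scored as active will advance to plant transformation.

Scoring by the leaf metabolite alone could reject active candidates, because prolonged culture can convert all detectable alcohol to acid, which yeast reductases do not recover. The primary endpoint will therefore be the acid (m/z 347.160), above vector background and verified by MS/MS. The alcohol (333.181) and aldehyde (331.165) will be secondary endpoints. Because this expectation has limited support, additional samples at 1, 3 and 6 hours will track the route. Every candidate will also be assayed in microsomes. Either format can overlook turnover, so an inactive classification will require negatives in both.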